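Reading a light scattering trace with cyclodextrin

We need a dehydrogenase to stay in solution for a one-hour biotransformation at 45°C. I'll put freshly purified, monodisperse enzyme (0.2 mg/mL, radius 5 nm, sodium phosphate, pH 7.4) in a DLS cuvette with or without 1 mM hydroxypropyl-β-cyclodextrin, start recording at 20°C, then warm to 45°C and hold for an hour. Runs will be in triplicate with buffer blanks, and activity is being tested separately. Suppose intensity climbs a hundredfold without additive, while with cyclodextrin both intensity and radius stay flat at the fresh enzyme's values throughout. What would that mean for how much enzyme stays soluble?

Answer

For particles this small, scattered intensity follows mass concentration multiplied by average molar mass, so the question is whether anything could hold that signal steady while enzyme was disappearing.

Start with the additive, which scatters too. Hydroxypropyl-β-cyclodextrin is a mixture of substituted rings averaging roughly 1.4 kDa, making 1 mM about 1.4 mg/mL, seven times your protein by weight. But a globular enzyme with a 5 nm radius is around a hundred times heavier per molecule, so the cyclodextrin should contribute only several percent as much light. Cyclodextrin preparations can contain larger clusters, although enough of those to mask the protein would have raised the starting intensity and shifted the radius. Yours match fresh enzyme on both counts.

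Could aggregates settle out of the beam, or protein coat the cuvette? Either would remove scatterers and lower the intensity. Hiding that loss would take a compensating growth of suspended aggregates, balanced over the whole hour in three runs, without moving a radius that is very sensitive to large particles. That is implausible. Since recording begins at 20°C, you also couldn't have missed a precipitation event during warming.

Many dehydrogenases are oligomers, so dissociation is another candidate, but substantial splitting into subunits would reduce the intensity as well. Subtler damage could leave the size unchanged while stopping catalysis. Such enzyme would still be dissolved, though, and your separate activity test covers whether it works.

I would read that result at face value: with cyclodextrin, essentially all the enzyme stays soluble and close to its original size for the hour at 45°C in this buffer, within the precision of your intensity measurement. The hundredfold rise in the control shows that the same heating causes readily detectable aggregation, although it doesn't give the fraction lost, because a little protein in large particles can scatter that much. I'd be very confident in the solubility conclusion and would take 1 mM cyclodextrin forward to the biotransformation on that basis.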